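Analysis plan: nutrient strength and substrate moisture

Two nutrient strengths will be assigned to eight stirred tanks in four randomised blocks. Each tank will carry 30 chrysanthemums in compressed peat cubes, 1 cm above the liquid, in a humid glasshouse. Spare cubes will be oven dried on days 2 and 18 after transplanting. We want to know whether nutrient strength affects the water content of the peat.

Moisture will be summarised by root connection within each tank. Although the cubes never touch the liquid, they can range from below 30% water by volume when newly transplanted to above 70% where clinging roots span the gap, most likely through wicking. A plain tank mean could therefore be higher simply because that tank contains more bundled cubes.

Before each sampling, an observer will record gap and cube height and view the roots with the lid in position, as raising it can form new bundles. Every cube will be scored as unconnected, connected by separate roots, or connected by a continuous wet bundle. Spares will be drawn from all categories present, with none presumed dry. Water percentage will be calculated as 100 × drying loss in grams / cube volume in cubic centimetres.

The tank will remain the experimental unit. Because nutrient strength could itself alter rooting, comparisons within categories will be descriptive. For each date, we will report two outcomes by treatment: the proportion of cubes in each category and the water content within it.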